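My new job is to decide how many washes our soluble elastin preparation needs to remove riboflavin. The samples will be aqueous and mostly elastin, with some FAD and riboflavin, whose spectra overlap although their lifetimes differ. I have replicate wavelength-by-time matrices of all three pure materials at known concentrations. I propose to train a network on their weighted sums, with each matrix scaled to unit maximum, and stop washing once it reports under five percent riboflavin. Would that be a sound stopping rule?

My rule depends on seeing a minor component, and that is exactly what this network can miss. In mixtures like these, whole-matrix scaling can leave errors of around ten percentage points despite near-perfect synthetic validation. I could stop washing much too soon. The intensity pattern across wavelengths is probably what misleads it.

I'll still sum the background-corrected, concentration-normalized references. Afterwards I'll cut the dim channels and set every remaining decay's height to 1, doing the same to the wash samples. That can bring errors down to about a point, but it has only been shown on one spectrometer, so I need my own cutoff and my own check.

I'll prepare five known mixtures, including some on either side of five percent riboflavin and one dominated by a flavin. They will test both scalings, with and without dim channels, and a fresh mixture will confirm the choice. Brightness-corrected phasors can roughly flag overlooked riboflavin.

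I'll default to per-channel scaling, and set no wash count until the network recovers riboflavin near my threshold in real mixtures.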